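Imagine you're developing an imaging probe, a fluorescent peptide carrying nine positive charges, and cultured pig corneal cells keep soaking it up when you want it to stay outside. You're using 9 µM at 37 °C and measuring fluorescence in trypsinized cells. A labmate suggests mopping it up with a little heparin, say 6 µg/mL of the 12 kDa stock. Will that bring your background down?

It might, or it might make your background several times worse. Your labmate assumes that a peptide stuck to heparin stays outside. But with too much peptide and too few long chains, you can get clumps, and cells seem very good at swallowing clumps.

So let's count. Six divided by twelve gives half a micromolar of chains. That's eighteen peptides per chain. How many fit? Take about 55 negative charges, divide by nine, and you get roughly six. You'd need 18 µg/mL just to seat everybody, and three times that, 54, as a starting dose for blocking.

Does that tell you the low dose will backfire? No. Some labs get strong inhibition with peptide in excess, and we don't know why. So please titrate. Try zero, 2, 6, 18, 54 and 150.

If you see a hump, test the explanation, because the evidence is thin. Look for particles by light scattering, without filtering. Chill cells to four degrees, with and without heparin, and expect inhibition once endocytosis stops. Finally, swap in a twenty-sugar fragment. If it makes no clumps, the hump should go.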